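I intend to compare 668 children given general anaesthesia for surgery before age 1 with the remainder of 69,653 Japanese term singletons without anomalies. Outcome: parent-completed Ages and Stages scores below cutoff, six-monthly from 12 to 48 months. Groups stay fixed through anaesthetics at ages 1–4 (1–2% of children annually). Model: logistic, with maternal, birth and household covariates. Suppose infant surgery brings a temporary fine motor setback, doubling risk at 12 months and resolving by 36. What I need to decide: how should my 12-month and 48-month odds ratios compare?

Let's put rough numbers on the board. If about 5% of comparison children fall below the fine motor cutoff, we expect 33 cases among 668 children without any effect, and 67 with doubled risk. That gives an odds ratio of about 2.1, with no ceiling in sight. Once the setback resolves, we return to 5% in each group.

Now we ask whether later anaesthetics could keep the association alive. At 1–2% annually, roughly 3–6% of comparison children are exposed by age four, and children operated on as infants probably return to theatre more often. If later surgery causes a similar temporary setback, mainly the last two years matter at 48 months. Suppose 10% of our infant group and 3% of the others have such recent surgery, and generously let all of them still carry doubled risk. We get 5.5% against 5.15%, an odds ratio near 1.07. To reach 1.5, we would need about half the infant group to have recent repeat surgery, which is implausible with anomalies excluded.

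We might also worry that the illnesses prompting surgery cause lasting delay. If an extra 3% of the exposed group had such a condition, with a 30% chance of scoring below cutoff, group risk would rise to about 5.75%, giving an odds ratio near 1.16. That could leave a small residual association, but would not resemble a persistent doubling.

So under your supposition, we expect an odds ratio of about 2 at 12 months, falling to about 1 by 36 months and staying there at 48. Rough 95% intervals would be 1.6–2.7 at 12 months and 0.7–1.4 at 48, somewhat wider with missing questionnaires. Keeping the groups fixed is reasonable, since later anaesthetics are too uncommon to hide that recovery.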